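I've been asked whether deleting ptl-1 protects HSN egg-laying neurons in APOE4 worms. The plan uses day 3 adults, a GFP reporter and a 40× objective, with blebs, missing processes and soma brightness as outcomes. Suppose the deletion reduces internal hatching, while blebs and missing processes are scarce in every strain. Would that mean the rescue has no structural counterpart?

That inference rests on the absence of one kind of evidence. If a sign needs more than the underlying change, the change can be present without it. Young brain organoids can make the hormone T3 yet show none in their medium, possibly because it is retained or destroyed.

My damage score needs neurons to break down as well as malfunction. Such degeneration can track dysfunction by day 3, but doesn't always, for reasons unknown. I could undercount injury and so overlook its prevention.

I need the route of the proximal axon. Extra bends, hooks and elongation are easily dismissed as developmental, but increase during adulthood, and the deletion partly suppresses them. It also dims and apparently enlarges somas by itself, so those measures are out.

I'll score paths after FUdR sterilization from mid-to-late L4, checking against internal hatching in fertile siblings. Deletion-only worms should sit near controls. I'll count degeneration separately and blind, and verify any vanished soma with Nomarski optics.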